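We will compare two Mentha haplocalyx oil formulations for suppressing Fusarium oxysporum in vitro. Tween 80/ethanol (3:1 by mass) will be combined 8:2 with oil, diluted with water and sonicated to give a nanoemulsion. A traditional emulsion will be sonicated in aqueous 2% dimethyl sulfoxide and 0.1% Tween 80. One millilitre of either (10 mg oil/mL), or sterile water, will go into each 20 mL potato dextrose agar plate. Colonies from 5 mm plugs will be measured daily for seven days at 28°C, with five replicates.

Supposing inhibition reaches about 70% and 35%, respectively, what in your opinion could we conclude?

Colony diameter responds to anything that slows hyphal extension, and the water control contains none of the carriers, so their final concentrations matter. Both treatments supply about 0.5 mg/mL oil. The nanoemulsion adds roughly 0.15% Tween 80 and 0.05% ethanol, while the traditional emulsion adds about 0.1% dimethyl sulfoxide and 0.005% Tween 80.

Those solvent levels are well below what normally inhibits Fusarium. Tween differs thirtyfold between treatments, but it is generally well tolerated at this concentration. Without oil, the plates should grow much like the water controls, perhaps differing by several percent, far short of the 35-point gap. Carrier-only plates would confirm this.

Tween could also improve dispersal or retention of the volatile oil. That could contribute substantially, but it is part of how the formulation works and only limits claims about droplet size.

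The reasonable conclusion is that both formulations suppress radial growth, and that the nanoemulsion gives about twice the inhibition at this nominal dose, most likely through better oil delivery. This does not establish twofold potency, which needs dose-response curves, or show that the fungus is killed.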